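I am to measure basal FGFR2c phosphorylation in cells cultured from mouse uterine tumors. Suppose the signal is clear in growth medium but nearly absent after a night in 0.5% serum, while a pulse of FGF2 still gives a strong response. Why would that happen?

That pattern is established in a human endometrial cancer line, where starvation also lowers the cells' FGF2. Losing that ligand probably interrupts an autocrine loop, though withdrawing a serum activator could explain it too.

I can't assume mouse cells match, because results vary by lab and some FGF loops elsewhere withstand starvation. I'll measure endogenous FGF2 and inhibitor-sensitive phosphorylation side by side, in 10% serum and after 16 hours in 0.5%. If the drop holds, I'll work in full serum and test the source there by FGF2 knockdown and rescue.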